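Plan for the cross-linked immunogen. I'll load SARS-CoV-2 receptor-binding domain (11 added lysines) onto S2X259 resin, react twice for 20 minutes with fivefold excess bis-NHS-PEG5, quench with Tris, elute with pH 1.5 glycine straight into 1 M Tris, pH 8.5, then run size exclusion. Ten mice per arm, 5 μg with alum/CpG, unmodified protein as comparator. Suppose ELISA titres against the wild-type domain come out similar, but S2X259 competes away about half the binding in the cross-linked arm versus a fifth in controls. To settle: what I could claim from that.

I could claim that the cross-linked immunogen shifts the antibody response towards the S2X259 site and its immediate surroundings, with no evident loss of overall binding titre. With similar totals, a half versus a fifth means roughly 2.5 times as much S2X259-competable binding, provided the difference holds across individual mice at comparable, non-saturating serum dilutions.

Could the PEG or acid have spoiled the site I meant to preserve? The antibody covers it during cross-linking, and Tris quenches the remaining NHS esters before release, so there is little opportunity to modify it. The acid exposure is brief, the domain is stabilised by disulfides, and size exclusion removes aggregates. More decisively, the readout uses wild-type protein. A substantially distorted or obstructed site should elicit fewer antibodies that recognise the native surface and compete with S2X259. I would be seeing more, so damage is not a credible explanation for this result.

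Similar total titres also mean that the larger share reflects more binding to this region, beyond any suppression of responses elsewhere. Both arms share the dose and adjuvant, so the difference belongs to the modified immunogen as a whole. Competition defines overlapping or adjacent footprints, and the measurement concerns binding, so neutralisation breadth is a separate question.

Wording for the report: “The cross-linked immunogen increased the S2X259-competing fraction of serum binding from about 20% to about 50% while maintaining overall anti-RBD titres.”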